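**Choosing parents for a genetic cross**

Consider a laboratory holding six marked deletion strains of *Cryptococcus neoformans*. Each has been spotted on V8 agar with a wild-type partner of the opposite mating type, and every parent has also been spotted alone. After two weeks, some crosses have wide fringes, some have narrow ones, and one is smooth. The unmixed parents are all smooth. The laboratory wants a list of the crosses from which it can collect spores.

Examine each spot under the microscope for basidia bearing spore chains, because their presence decides whether the cross belongs on the list. Scan the whole circumference, and count a narrow fringe with spores as a positive. Repeat any negative cross beside a known fertile pair on the same batch of agar before setting it aside. After collecting spores, confirm that the parental markers segregate among the progeny.

Fringe width becomes treacherous when it is used to decide whether a gene stimulates or restrains filamentation. A cross lacking a repressor may begin within about 8 hours yet finish with a modest fringe, so that question calls for early observation of the sparse interior of a thin, diluted spread. Experience of this effect is uneven among laboratories, and anyone assigning gene function should test it by running both formats together.

This laboratory, however, is asking only which crosses yield spores. It draws no conclusion from width, so there is no direction to get backwards. The ordinary spots already in hand answer its question.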